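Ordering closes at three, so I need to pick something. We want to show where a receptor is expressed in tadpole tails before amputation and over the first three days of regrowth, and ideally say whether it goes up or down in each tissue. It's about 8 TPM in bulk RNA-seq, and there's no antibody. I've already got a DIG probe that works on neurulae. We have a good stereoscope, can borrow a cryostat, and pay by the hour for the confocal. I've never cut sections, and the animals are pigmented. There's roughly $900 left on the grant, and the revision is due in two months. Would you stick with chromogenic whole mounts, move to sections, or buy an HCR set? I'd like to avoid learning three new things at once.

Buy the HCR set and use it on whole tails. They're thin enough for the confocal to separate the tissues without sectioning, and HCR is much better for comparing levels than a chromogenic stain. The handling is close to what you already do. At 8 TPM, detection is plausible but not guaranteed, especially if expression is spread thinly.

Order one set with as many probe pairs as the transcript allows, ideally 30 or more, a matching 647 amplifier to avoid most autofluorescence, and the buffers. Expect several hundred dollars, and check the quote and delivery date before three. Try to keep $300 for the confocal, and borrow a proven probe set and amplifier as a positive control.

Start collecting now: uncut tails and days 0, 1, 2 and 3, about ten each plus spares. Fix for an hour in MEMFA and store in methanol at minus 20°C. Before hybridizing, bleach under a lamp in about 1% hydrogen peroxide, 5% formamide and 0.5x SSC. Follow the supplier's whole-mount protocol, with overnight hybridization at 37°C and overnight amplification at room temperature. For a weak target, try 16 to 20 nM probe. Add DAPI to identify tissues, and mount just the tails.

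Pilot on a few healed tails, with neurulae to confirm the known pattern and a no-probe control for background. Reagents enter the notochord poorly unless it's freshly cut, and the wound seals within a day, which can mimic induction followed by downregulation. HCR's smaller probes may fare better, so check by comparing intact tails with some cut after fixation. Then process all stages together, image with identical settings, and compare background-subtracted intensity in each tissue at similar depths, counting each animal as one replicate. Five or six tails per stage, with short stacks, should keep the bill manageable.

While you wait, run your DIG probe on bleached tails as a nearly free fallback. For sealed notochords, try 15 minutes of proteinase K (start at 10 µg/ml), 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole, alongside sense controls. That becomes the better route if delivery exceeds three weeks or the reviewers only need location, with qPCR for the overall trend. I'd cut sections only if deep tissues stay unreadable or to confirm a notochord change. Have someone help you section unstained spares and hybridize those, since sectioning after staining won't bypass the barrier.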